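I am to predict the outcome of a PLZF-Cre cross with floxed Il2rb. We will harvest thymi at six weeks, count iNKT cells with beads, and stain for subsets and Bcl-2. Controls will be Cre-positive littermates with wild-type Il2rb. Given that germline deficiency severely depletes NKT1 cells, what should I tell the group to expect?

Cre toxicity comes to mind first, but both groups carry the driver.

I am tempted to equate a targeted removal with total absence, though a remnant can sometimes sustain a whole function. Antibodies that clear almost all blood neutrophils hardly delay the breakdown of an oxidation-sensitive implant, possibly because the stragglers supply enough oxidant. My stragglers would be undeleted cells and surviving receptor molecules. If I promise a collapse and none comes, we may wrongly decide that CD122 is irrelevant.

The analogy cannot give me the size, but this cross is known to leave numbers, stages and subsets roughly normal, probably because deletion is late and incomplete and protein persists. I will predict that, with lower CD122 and Bcl-2 in deleted cells. I will also measure deletion and background-subtracted CD122 at stages 0 to 3 against matched controls, so that our interpretation rests on when the receptor is really lost.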